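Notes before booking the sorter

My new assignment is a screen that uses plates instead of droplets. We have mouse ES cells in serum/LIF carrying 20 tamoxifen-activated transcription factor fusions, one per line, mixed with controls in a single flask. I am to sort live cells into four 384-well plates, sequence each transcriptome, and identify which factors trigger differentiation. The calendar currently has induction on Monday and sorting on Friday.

I should move the sort to Tuesday, about 24 hours after induction. Strong factors can redirect expression within a day despite LIF, and then their cells fall behind through slower division and death. Using plates changes nothing about that competition in the flask. By Friday, or even Thursday, my limited wells would mostly receive cells carrying weak factors.

Any spare plate can go near 72 hours to catch slow responders, without overruling Tuesday's hits. I haven't verified the timing with these fusions, so first I'll induce known strong and weak ones separately and track markers, counts, and death from 12 to 72 hours.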